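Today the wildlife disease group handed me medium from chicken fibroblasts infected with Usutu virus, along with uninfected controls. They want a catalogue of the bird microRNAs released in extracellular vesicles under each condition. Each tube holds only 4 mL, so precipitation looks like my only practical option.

My pellets would contain virions, whose envelopes block RNase. Warming should rupture them before it ruptures vesicles, but I need the enzyme there to destroy what spills out.

I'll clear all tubes (5,000 × g, 1 hour, 4°C), add detergent-free RNase A to 1 U/mL, and only then give them an hour at 56°C. Next I'll spin out denatured protein (3,000 × g, 15 minutes, 4°C), precipitate the supernatants and put drained pellets straight into strong denaturant.

I can't assume Usutu cooperates, so I'll first check plaques, viral RT-PCR and vesicle integrity under containment.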